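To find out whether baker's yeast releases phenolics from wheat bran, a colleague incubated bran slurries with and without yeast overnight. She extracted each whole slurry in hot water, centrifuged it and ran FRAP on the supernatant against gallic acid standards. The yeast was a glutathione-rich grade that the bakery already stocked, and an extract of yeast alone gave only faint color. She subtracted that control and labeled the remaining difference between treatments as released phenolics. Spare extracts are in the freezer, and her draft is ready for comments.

The draft cannot yet attribute the difference to release. Hot water extracts glutathione from yeast, and small thiols amplify the FRAP response of phenolics that were already there. Expect roughly a doubling at two thiols per phenol, and close to fivefold for some pairs. A yeast control lacks the bran phenolics, so it cannot reveal this bias. A correction of one or two electrons per thiol would probably be too small.

She should begin by assaying untreated bran extract and glutathione separately and together at several ratios, holding each component's final concentration the same alone and mixed. The percent deviation is 100 × (mixture − sum)/sum. This matters because the rough factors above come from a few pure compounds and may differ in bran.

The decisive step is to repeat the treatment comparison with mercury(II) acetate added ahead of the FRAP reagent. About 2.5 moles per mole of thiol is appropriate. As her thiol content is unknown, she should try a range of doses and use the plateau where the liquid stays clear. Below one equivalent, free thiol inflates the result, and above 2.5, cloudiness does. She must confirm that the blank is unaffected and that masked gallic acid plus glutathione reads within about 10% of gallic acid alone. Mercury is highly toxic, so this work belongs in a chemistry laboratory with hazardous-waste disposal. Only a difference that survives masking can support her claim.

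For overall capacity, she should switch to CUPRAC, where phenols and small thiols are nearly additive. It takes 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, plus 2 mL of diluted extract, read at 450 nm after 30 minutes.

If appreciable protein remains, mercury cannot be relied on to restore additivity, and the FRAP procedure is untested. She should then use CUPRAC with pH 7 urea buffer in place of ammonium acetate to prevent precipitation, expecting deviations usually under a tenth but occasionally nearer a fifth.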